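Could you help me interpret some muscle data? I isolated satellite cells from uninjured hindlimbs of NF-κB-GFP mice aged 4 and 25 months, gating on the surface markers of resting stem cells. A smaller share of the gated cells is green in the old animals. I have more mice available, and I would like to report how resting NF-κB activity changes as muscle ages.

That percentage can fall while signaling rises, because weak activity may go undetected and strongly activated cells may differentiate out of your gate. These explanations are proposed for blood stem cells and remain unproven, so check them in muscle.

First, measure phospho-p65 and Il6 mRNA in fresh cells. Report a decline only if these fall too. Then test GFP induction with TNF at both ages, and compare self-renewal of sorted GFP+ and GFP− cells. Higher endogenous activity, intact induction and a larger GFP+ self-renewal deficit with age would support loss of activated cells.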